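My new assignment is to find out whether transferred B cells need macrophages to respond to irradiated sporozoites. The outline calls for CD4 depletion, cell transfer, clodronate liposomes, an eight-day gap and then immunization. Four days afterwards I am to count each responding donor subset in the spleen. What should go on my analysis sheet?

I need a column for all splenic B cells. Despite the gap, this treatment leaves CD4-depleted mice with many fewer of them, and plasmablasts are the only donor subset that declines more steeply. Raw counts could make me call every subset a priming failure. Since not every lab gets the same result, I'll take bead counts from treated and empty-liposome mice and report them separately. If my totals are down, I'll work out 100 × subset count ÷ total B cells, spleen by spleen, before deciding which responses are impaired.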